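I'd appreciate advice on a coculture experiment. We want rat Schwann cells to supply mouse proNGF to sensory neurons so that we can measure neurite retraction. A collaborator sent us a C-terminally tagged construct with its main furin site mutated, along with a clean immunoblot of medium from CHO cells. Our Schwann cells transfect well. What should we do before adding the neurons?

First establish what your Schwann cells release. They may have proteases that CHO cells lack, and any mature NGF could promote outgrowth and mask retraction. Such escape occurs with GDF15 R193A, which resists cleavage in SW480 but yields mature-sized protein in Caco-2. A backup motif at residues 209–212 is the suspected, unconfirmed cause. Whether your construct escapes needs a direct test.

1. Mark every minimal convertase motif, two arginines separated by two residues, along the whole of proNGF.
2. Predict fragment sizes using 0.11 kDa per residue, adding tags and glycans, and check epitope retention.
3. Transfect both Schwann and CHO cells with empty vector, wild type and mutant, then blot reduced conditioned medium for the tag. This step matters most.
4. Divide mature signal by mature plus precursor signal, and compare constructs within each host.
5. If mature protein persists, apply convertase and metalloproteinase inhibitors separately and identify the fragment's N-terminus.

Add neurons once mature protein is negligible, changing the construct or host if necessary, and check the coculture medium too.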